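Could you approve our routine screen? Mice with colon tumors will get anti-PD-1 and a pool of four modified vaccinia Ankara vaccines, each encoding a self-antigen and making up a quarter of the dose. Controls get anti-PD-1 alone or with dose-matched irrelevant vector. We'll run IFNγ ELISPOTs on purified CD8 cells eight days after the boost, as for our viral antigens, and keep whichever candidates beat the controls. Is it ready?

The obvious concern is that inflammation or blockade could raise counts regardless of antigen, but your two control groups cover that.

I'm less comfortable with a final verdict delivered on a schedule developed for stronger stimuli. When subjects differ in how soon they get going, a short test measures their promptness as much as their capacity. Worm researchers meet this with touch-insensitive mutants, which stay huddled after washing while normal animals crawl toward an odor. The usual assay probably makes their sense of smell seem worse than it is.

Your antiviral T cells will be quick off the mark, but self-reactive ones may not be. If so, the screen will err toward rejection, and the controls won't reveal what you have lost.

With vesicular stomatitis virus as the vector, a CD8 response to a tumor self-antigen can rise between days 10 and 30, just when it would be expected to subside. At the reduced dose used in a pool, it can be undetectable early and positive late. That rests on one antigen and may not hold for your vector, so check before you drop anything. Preassign a cohort, with both control groups, to about 30 days after the boost. Begin treatment early enough for controls to reach that date, and record deaths. Reject nothing on day 8, and retest late negatives one at a time at full dose.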